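Anyone bleeding cattle would expect the refrigerator to keep the blood unchanged until evening. From my reading, it doesn't. Neutrophils, which are short-lived white cells, begin dying within hours even when chilled, so their isolation should start within about three hours.

Muscle researchers meet something similar when they soak phosphate-free troponin, a regulatory protein, into heart tissue overnight. Despite the cold, it can end up carrying more phosphate than expected, probably added by enzymes left in the tissue. They remove it just before measuring. In both cases, a supposed pause leaves time for the material to change.

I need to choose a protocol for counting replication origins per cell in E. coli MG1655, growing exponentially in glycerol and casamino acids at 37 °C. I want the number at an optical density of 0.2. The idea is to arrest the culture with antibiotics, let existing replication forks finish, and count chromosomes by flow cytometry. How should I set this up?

I too will be reading an earlier state after a long incubation, and any reaction that survives the arrest will add its products to my answer. Where the troponin gains phosphate, my cells could gain origins. Those about to initiate would move from two to four, or four to eight, and I would place initiation too early in the cell cycle.

Neither remedy transfers. Hurrying would leave forks unfinished, and I can't strip off extra chromosomes afterwards. I have to stop initiation at the outset, and the analogies can't tell me which drug does that.

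The relevant fact is that chloramphenicol, although it stops translation almost immediately, can permit initiation for longer than rifampicin, probably because transcription near the origin continues. Its count is an upper bound, perhaps a quarter too high even with sharp peaks. I'll add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together, incubate for about four hours, and confirm that the histogram has stopped changing. Since laboratories disagree about the excess, I'll also give half of one culture chloramphenicol (200 µg/ml) with cephalexin and look for a shift into higher peaks.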